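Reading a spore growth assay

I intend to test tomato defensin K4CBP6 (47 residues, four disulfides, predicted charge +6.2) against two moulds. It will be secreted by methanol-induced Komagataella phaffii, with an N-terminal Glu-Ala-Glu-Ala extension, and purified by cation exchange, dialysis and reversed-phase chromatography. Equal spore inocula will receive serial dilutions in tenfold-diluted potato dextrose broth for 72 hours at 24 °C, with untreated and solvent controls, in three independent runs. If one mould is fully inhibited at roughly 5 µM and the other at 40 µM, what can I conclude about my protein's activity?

Complete inhibition at micromolar concentrations is what one would expect of an active plant defensin, so the question is whether anything in the preparation or assay makes that reading misleading.

The Glu-Ala-Glu-Ala extension could conceivably interfere with folding, but it adds no cysteines and sits at a terminus, outside the disulfide-bonded core. Such remnants are common on proteins secreted with the alpha-factor leader, and the yeast secretory pathway is well suited to forming defensin disulfides. Serious misfolding is therefore unlikely, and it would tend to reduce activity rather than create it. The two glutamates do lower the net charge by about two, which may modestly weaken potency relative to the native sequence.

Carryover from production is another possibility, but methanol and most small metabolites should be removed by cation exchange, dialysis and reversed-phase chromatography. Residual acetonitrile or trifluoroacetate would have to reach inhibitory levels even in the 5 µM wells, which is unlikely after drying and dilution, and matched solvent controls address this.

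Tenfold-diluted broth also favours cationic peptides, because few salts compete for the fungal surface. The inhibitory concentrations could rise severalfold or more in richer or saltier medium. This is a customary condition for defensin assays, however, and both moulds share it, so it defines the scope of the numbers without invalidating them.

You can conclude that your recombinant K4CBP6 is antifungal in vitro against both moulds, with minimum inhibitory concentrations of about 5 and 40 µM at 72 hours in this medium. The first mould is roughly eightfold more sensitive, a gap of three twofold dilutions that exceeds the usual one-step uncertainty. Report the values for the extended protein. They demonstrate growth inhibition, and to claim killing you would need to show that washed spores fail to grow in fresh medium.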